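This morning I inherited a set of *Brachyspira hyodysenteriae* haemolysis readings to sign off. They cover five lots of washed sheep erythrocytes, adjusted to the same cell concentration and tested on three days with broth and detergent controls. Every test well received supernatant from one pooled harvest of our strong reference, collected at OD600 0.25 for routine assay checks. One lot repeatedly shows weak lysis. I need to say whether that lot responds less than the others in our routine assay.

A hurried verdict from raw absorbances could mistake a difference in background or total haemoglobin for a difference in lysis. I need to scale each lot to its own controls before I call it less responsive.

Weak lysis at OD600 0.25 also makes me think about harvest density. When different isolates are being classified, some look weak at that point and then match the strong reference near 0.55. In that job, I would need both harvests before writing "weak" beside an isolate. But all these wells received the same pool from the same strain. There are no differences in strain or culture density to explain the gap, and my question concerns the red cells under our routine conditions. I can use the ordinary comparison without growing denser cultures.

First, I'll check the worksheets for equal supernatant volumes, incubation times and temperatures. I'll also inspect the broth wells for spontaneous lysis and make sure the detergent wells gave consistent readings within the reader's range.

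Second, I'll calculate percentage lysis as 100 × (sample − broth)/(detergent − broth), using the controls for that lot on that day. If the other lots all reach complete lysis, I'll repeat with the pool diluted equally for every lot, because saturation would obscure the size of the difference.

Third, I'll average replicate wells within each run and compare lots while accounting for day. I'll correct for multiple comparisons and set the gap against the normal variation in our assay checks.

If the lot remains clearly lower, I'll report that it is less responsive to this reference supernatant and apply our usual acceptance limits. If the gap disappears after scaling, I'll report no clear difference. The single harvest is enough for either conclusion.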